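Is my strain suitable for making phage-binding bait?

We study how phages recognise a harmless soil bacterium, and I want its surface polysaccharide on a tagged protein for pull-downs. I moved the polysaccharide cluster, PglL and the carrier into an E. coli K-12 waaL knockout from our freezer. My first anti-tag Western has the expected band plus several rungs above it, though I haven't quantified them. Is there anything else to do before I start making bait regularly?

Put a number on those rungs, because it decides whether to change hosts. Your knockout looks like a blank background, but K-12 still has most of its own O-antigen genes. They obstruct some foreign glycosylation systems, while others work well alongside them.

Take an exposure with no saturation, subtract background, and divide the summed rungs by the rungs plus the unmodified band. Make sure the rungs bind serum against your polysaccharide and vanish without PglL. If most of the carrier is modified, carry on.

If little is, verify synthesis by immunostaining a ligase-positive host. Then try removing wbbH through wbbL before spending weeks on induction conditions. Use lambda Red, excise the marker, and retain initiation and precursor genes such as wecA.

This can give roughly tenfold more conjugate sugar with Klebsiella O2 galactan, but the effect on your glycan is unknown. It could even backfire if your cluster relies on one of those enzymes. Grow the old and new strains with matching plasmids and induction, and judge them on both conversion and purified conjugate sugar per litre.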